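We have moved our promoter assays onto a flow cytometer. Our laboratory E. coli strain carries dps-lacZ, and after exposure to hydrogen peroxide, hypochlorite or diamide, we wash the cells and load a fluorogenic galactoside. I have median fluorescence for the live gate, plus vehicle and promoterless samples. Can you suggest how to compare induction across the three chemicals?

Your fluorescence depends on working β-galactosidase, which oxidants can inactivate even in living cells. Each chemical may therefore conceal a different amount of induction, unnoticed by live gating or your controls.

Compare the treatments by quantitative RT-PCR of dps and lacZ, normalized to an unchanging reference. Damaging doses are poorly documented, so check yours in two ways. Expose ready-made enzyme in reductant-free extract to each chemical, and measure both fluorescence and lacZ mRNA in an identically treated constitutive strain. Rely on cytometry only where neither extract activity nor fluorescence per transcript falls below vehicle.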